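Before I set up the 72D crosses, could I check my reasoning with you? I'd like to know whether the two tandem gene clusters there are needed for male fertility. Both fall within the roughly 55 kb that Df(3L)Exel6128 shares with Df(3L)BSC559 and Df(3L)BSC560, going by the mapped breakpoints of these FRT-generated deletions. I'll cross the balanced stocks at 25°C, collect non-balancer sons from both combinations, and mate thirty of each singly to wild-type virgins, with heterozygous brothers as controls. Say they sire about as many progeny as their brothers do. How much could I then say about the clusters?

These deletions are made by FLP recombination between two FRT-bearing insertions, which removes the DNA between them. Their endpoints are set by insertion sites mapped on the genome sequence, so they're much better defined than breakpoints estimated from polytene bands. A son carrying Exel6128 over either BSC deletion should have no copy of the shared interval.

Could a copy remain and hide a fertility defect? That would take a wrong stock or an aberrant recombination product, either in Exel6128 or in both BSC lines. It's possible, but it would be an exception for this method, and nothing you've described suggests it. With both clusters inside the mapped overlap, I'd take those sons as lacking them.

So if they sire about as many progeny as their brothers, you can say that neither cluster is required for male fertility under your conditions at 25°C. Because you remove both together, you also rule out one cluster covering for the other. Recovering the sons at all shows that the interval isn't essential for male viability, and agreement between the two combinations makes a quirk of one BSC chromosome unlikely.

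Thirty single males per combination is ample to reveal sterility or a large drop in output. The claim wouldn't extend to a small reduction or a role in sperm competition, but it answers the question you're asking. Go ahead and set up the crosses.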